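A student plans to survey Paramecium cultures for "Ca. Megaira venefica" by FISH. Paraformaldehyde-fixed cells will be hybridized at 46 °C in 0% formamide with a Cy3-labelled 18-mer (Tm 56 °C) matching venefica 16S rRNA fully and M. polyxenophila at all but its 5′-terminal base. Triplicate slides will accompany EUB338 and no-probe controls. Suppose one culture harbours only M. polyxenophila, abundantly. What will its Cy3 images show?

Inside a fixed, permeable M. polyxenophila cell, the ribosomes stay in place while probe diffuses in. An arriving probe finds 17 consecutive matching bases and one mismatch at its very end. Duplex ends fray anyway, so losing that pair costs little, roughly a degree or two in melting temperature.

The question is whether anything then dislodges it. Hybridization at 46 °C without formamide is about 10 °C below the stated Tm, so the mismatch would need to be several times more destabilizing to prevent binding. During incubation, any probe that leaves is quickly replaced. A conventional wash at about 48 °C in matching high-salt buffer also leaves most duplexes intact, as do cold rinsing and mounting. The probe is therefore still bound at imaging. EUB338 and no-probe controls confirm bacteria and reveal autofluorescence, but neither tests species discrimination.

The Cy3 images will show abundant, bright intracellular bacteria coinciding with EUB338, practically indistinguishable from venefica, and the culture would be falsely scored positive. Formamide alone is unlikely to resolve a terminal mismatch. The probe should be redesigned with central mismatches, ideally with an unlabelled competitor, and tested across a formamide series on both species. Positives from the present probe need 16S sequencing.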